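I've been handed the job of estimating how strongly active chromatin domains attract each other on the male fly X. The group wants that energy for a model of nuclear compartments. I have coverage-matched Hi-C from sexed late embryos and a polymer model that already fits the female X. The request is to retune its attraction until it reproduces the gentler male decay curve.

Before tuning anything, I need to account for the female X being paired. Without its partner, the fibre probably bends more easily and makes relatively more distant contacts. Matching coverage leaves that in place, so my fitted attraction would absorb it.

I'll freeze the states and energies, simulate tethered homologs, then rerun with untethered copies started apart. Comparing log-log slopes over 50–375 kb gives me the pairing-only shift. Only then will I tune attraction, using the unpaired model. This effect is a model prediction, so I'll vary the tethering to check my estimate's sensitivity.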